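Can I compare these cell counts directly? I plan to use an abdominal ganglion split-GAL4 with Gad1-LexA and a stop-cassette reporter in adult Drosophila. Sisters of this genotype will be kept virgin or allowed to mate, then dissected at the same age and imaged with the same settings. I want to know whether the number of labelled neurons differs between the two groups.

Yes, you can. Trouble arises when an intersection count is read as a share of a parent driver counted in other flies. In the female abdominal ganglion, a line's transmitter intersections can together far outnumber that parent, making percentages and remainders misleading.

Your groups share one genotype and one reporter, and your question never involves the parent count or which cells belong to it. Count blind to mating status, treat each female as one replicate, and give each group's mean, spread and sample size. Then report the difference between virgin and mated females with its confidence interval.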